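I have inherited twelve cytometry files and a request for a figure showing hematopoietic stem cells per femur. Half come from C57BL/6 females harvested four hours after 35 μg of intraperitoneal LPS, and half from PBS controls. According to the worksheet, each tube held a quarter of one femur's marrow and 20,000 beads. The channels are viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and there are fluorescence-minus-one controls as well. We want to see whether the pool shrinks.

My first instinct is to gate on CD201 and ignore Sca-1, which inflamed progenitors can acquire. Yet that assumes CD201 stays put, and four hours of LPS is enough to pull it well down. If half the positive cells slipped below my threshold, I would draw a 50% loss without one cell having left.

So I will give all twelve files the same gates: live singlets, Lin⁻, c-Kit⁺ Sca-1⁺, and finally CD48⁻ CD150⁺. That count should be steady this soon after injection. My number per femur is (gated events ÷ bead events) × 20,000 ÷ 0.25.

CD201 gets its own panel, showing intensity, percentage positive and both subset counts, with the cutoff taken from its fluorescence-minus-one tube. If the negative subset gains what the positive subset loses, I will read that as a phenotype change.

Our conditions match those where the conventional gate seems reliable, but the evidence is sparse, so I will overlay Sca-1 and c-Kit. Should they shift along with the total, I will recount without Sca-1 to check for incoming progenitors. My legend will say "phenotypic HSCs", since nothing was transplanted.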